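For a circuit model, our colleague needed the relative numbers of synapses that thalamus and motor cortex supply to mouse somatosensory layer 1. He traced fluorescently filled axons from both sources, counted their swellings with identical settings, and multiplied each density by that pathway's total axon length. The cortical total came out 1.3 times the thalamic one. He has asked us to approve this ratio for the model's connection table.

**Review:** The ratio holds only if swellings translate into presynaptic sites equally in both pathways. Identical settings do not ensure that, since each pathway may have its own share of swellings without synapses and of synapses without swellings.

For each input, he needs the synaptic fraction of swellings, p, and the optically detected fraction of presynaptic sites, s. The ratio of sites becomes:

1.3 × (p_cortex / p_thalamus) × (s_thalamus / s_cortex).

A third or so of swellings can be non-synaptic in one preparation and few in another, which is enough to reverse his ranking. Missed shaft synapses could move it either way. The evidence is sparse and mixed, and differences between methods have not been separated from differences between pathways, so he should check both inputs himself.

We recommend matching imaged axons from each source to volume electron microscopy, scoring swellings and intervening shafts, and propagating uncertainty in all four fractions along with variation between mice. Until then, he should call 1.3 a varicosity ratio and run the model across stated ranges of p and s, varied separately for each input. Any prediction that flips remains unresolved.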